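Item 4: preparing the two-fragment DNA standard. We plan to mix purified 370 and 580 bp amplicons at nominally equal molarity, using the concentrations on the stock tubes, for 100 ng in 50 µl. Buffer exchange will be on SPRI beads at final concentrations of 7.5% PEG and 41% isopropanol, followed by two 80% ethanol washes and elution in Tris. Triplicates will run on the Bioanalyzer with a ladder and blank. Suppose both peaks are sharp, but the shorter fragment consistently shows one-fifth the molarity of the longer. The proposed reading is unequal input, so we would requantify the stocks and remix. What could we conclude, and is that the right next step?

A final PEG concentration of 7.5% corresponds to roughly a 0.6× bead ratio, which ordinarily puts the size cutoff near these amplicons. In a conventional cleanup, losing most of the 370 bp fragment while retaining the 580 bp fragment would be unsurprising, and remixing would reproduce the imbalance.

That cutoff, however, belongs to aqueous PEG and salt, where PEG drives DNA onto the beads and is only just sufficient for the longer molecules. This mixture also contains 41% isopropanol, which, with the salt in the bead buffer, is enough to precipitate DNA considerably shorter than either amplicon. Binding is therefore no longer marginal at 370 bp. The 80% ethanol washes keep both fragments bound, and both should elute readily in Tris. Some material will be lost, but a fivefold selective loss is implausible.

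The measurement is the next possible source. The Bioanalyzer converts fluorescence to mass and then uses length to obtain molarity, which works for resolved, double-stranded fragments within its sizing range. Both amplicons qualify. An error in marker quantification would scale them together, while sharp peaks argue against substantial degradation or ambiguous integration. Agreement among triplicates makes a faulty well unlikely.

Confusing mass with molarity does not explain the result either. Equal masses would give the shorter fragment 580/370, or about 1.6 times, the molarity of the longer, which is the wrong direction.

The tube concentrations remain the unverified input. Absorbance readings inflated by residual primers or nucleotides, an unrecorded dilution or a labelling mistake could each produce a large, reproducible discrepancy. The traces cannot show which stock is wrong, or distinguish a wrong label from a pipetting error in the original mixture, but the same remedy covers these cases.

Unequal input is the best-supported reading, and the proposed next step is right. Requantify both stocks with a double-stranded DNA dye, remix about 39 ng of the shorter fragment with 61 ng of the longer, and keep the bead exchange as written.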